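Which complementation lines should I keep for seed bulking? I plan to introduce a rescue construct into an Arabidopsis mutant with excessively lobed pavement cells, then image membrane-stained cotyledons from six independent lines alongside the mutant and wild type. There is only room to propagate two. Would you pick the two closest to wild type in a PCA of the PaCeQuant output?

Best answer: Even a more-lobed mutant can overlap wild type on that plot. PaCeQuant often reports smaller, less lobed cells than hand sampling, possibly through overlooking large, deeply lobed ones.

Confirm rescue on the same images. With identities concealed, outline each in-focus cell touching a field diagonal. Test circularity (4π × area / perimeter²) and solidity (area / convex hull area) separately against both controls, using plants as replicates. Bulk only lines that differ from the mutant and whose confidence intervals exclude a meaningful departure from wild type.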